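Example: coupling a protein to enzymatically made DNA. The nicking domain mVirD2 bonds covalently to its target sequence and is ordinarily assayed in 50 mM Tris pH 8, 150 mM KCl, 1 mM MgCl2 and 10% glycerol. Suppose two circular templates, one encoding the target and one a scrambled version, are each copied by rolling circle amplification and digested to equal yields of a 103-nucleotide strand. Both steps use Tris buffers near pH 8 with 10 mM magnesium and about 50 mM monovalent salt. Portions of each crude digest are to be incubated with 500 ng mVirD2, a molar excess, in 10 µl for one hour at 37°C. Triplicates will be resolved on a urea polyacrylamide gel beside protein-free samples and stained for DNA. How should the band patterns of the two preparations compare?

If I imagine this failing with tidy controls, I see clean 103-nucleotide bands in every lane and no shift anywhere. The scrambled and protein-free samples are meant not to react, so they couldn't tell me that the crude digest had inhibited the protein. How likely is that? The carried-over buffers are Tris at about the right pH. Even if digest made up most of the reaction, magnesium would only approach 10 mM and salt would fall towards 50 mM. Magnesium is the required cofactor, that level is ordinary for such enzymes, and lower salt generally favours DNA binding. I could believe a modest change in yield, but erasing the contrast would require nearly complete inhibition, and I see no reason for it.

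Working further back, I wonder whether a strand of the right length could have an inaccessible target, since mVirD2 needs single-stranded DNA. The complementary template circle could cover the site, but rolling circle amplification makes many copies per circle, so it could mask only a small fraction.

Could I instead be fooled by a positive result, with protein merely clinging to the target? Ordinary denaturing loading and a urea gel should separate such complexes while leaving the covalent link intact. Leftover polymerase and restriction enzyme are also present in the samples without mVirD2, so any effect of theirs would be visible there.

I therefore expect the target digest plus mVirD2 to show a weaker 103-nucleotide band and a new, much slower protein–DNA band. Because attachment involves cleavage, the protein carries the portion downstream of the nick, and the released upstream piece may appear as a faster band if it is long enough to retain and stain. Some full-length strand may remain despite the protein excess. The scrambled digest should look like its protein-free partner, with an unchanged 103-nucleotide band and no conjugate.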